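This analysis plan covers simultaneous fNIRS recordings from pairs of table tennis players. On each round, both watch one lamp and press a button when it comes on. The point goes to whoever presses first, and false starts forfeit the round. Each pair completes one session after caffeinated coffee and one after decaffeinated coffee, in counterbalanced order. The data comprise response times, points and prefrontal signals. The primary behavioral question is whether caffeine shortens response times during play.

Scoring will remain unchanged. Fast reactions mislead when closely spaced presses earn a joint win, as under the (RT1 + RT2)/8 rule, and that win is read as coordination. Here the first press wins, so speed is the intended behavior, and no speed penalty or warning is needed. We will average the two players' median valid response times per session and compare drinks with a paired test across pairs. Because findings from two-person games vary between labs, we will check our own response distributions and false starts for signs of guessing.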